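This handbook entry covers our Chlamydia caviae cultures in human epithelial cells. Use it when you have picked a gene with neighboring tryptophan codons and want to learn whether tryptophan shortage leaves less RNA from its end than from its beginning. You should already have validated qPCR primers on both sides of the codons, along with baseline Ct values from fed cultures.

Most people would simply omit tryptophan and check for persistence. However, persistent bacteria, even with trp genes induced, may show no downstream loss.

1. Add indolmycin to tryptophan-free medium, piloting from 120 µM, because withdrawal alone probably leaves tRNA charged. Confirm with interferon-gamma.
2. Compare 2^(Ct5′ − Ct3′) against fed and vehicle cultures, because baseline ratios vary.
3. Accept a negative only when a control transcript loses downstream signal, since starvation markers cannot show adequate severity. Try ytgCR, but verify it here, as the limited evidence comes from C. trachomatis L2.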